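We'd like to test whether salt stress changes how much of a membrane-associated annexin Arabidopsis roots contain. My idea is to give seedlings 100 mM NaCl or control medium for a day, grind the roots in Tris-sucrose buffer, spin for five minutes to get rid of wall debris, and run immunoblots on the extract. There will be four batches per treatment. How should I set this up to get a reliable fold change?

Your bands will come from roots that are ground and then split into two fractions, only one of which reaches the gel. A weaker band could therefore mean less annexin or more annexin in the debris. Gentle clearing is known to distort comparisons of the membrane-associated protein WVE-1 in worm homogenates. It is not established for your protein, but the extra samples cost little, so include them.

Put aside some mixed root homogenate before the spin. Afterward, resuspend the debris to match the volume of the extract. Boil all three in SDS sample buffer, and blot equal volumes for annexin and a soluble marker without clearing them again.

The debris signal (P) and extract signal (S) together should equal the corresponding unspun signal. Compare P/(P + S) between treatments to see whether salt alters what the spin takes out. Calculate your fold change from the normalized unspun samples in the four batches, and say that salt changes annexin abundance only if those samples differ.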